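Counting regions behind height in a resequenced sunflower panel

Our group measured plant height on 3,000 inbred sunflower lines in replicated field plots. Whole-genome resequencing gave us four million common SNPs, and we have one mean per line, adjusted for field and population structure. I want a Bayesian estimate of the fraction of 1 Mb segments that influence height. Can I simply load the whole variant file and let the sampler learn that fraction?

Learn the fraction, P, from a subset first. Sequencing gives you over a thousand SNPs per record, so segments without causal loci have ample freedom to fit noise. A shared effect variance can then drive P toward one. Separate segment variances leave it near its initial value, because shrinking a segment mimics excluding it.

Take about 50,000 evenly spaced SNPs across your W segments. Fit one shared variance with prior mean Va/(H × P₀ × W × k), using additive variance Va, mean heterozygosity H, initial fraction P₀ and k = 10. In an active segment with m SNPs, include each with probability min(1, k/m). With w segments active, sample P from Beta(1 + w, 1 + W − w), starting chains at 0.04 and 0.4.

Then hold P at its posterior mean for the whole file, with k = 2 and the prior recomputed. Rerun at both credible limits.

This recipe rests on limited livestock simulations, so test it on traits simulated from your lines. If estimates miss the known P, follow their starts or approach one, thin further or present several assumed values.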